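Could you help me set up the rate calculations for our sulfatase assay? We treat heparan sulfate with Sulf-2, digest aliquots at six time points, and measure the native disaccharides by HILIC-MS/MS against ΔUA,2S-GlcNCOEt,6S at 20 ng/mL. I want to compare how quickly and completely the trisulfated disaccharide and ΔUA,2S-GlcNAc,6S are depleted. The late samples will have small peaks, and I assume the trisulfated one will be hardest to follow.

Establish the floor for ΔUA,2S-GlcNAc,6S before fitting anything. Your internal standard is its close analogue and can supply a steady signal that looks like resistant substrate. That can limit you well before the trisulfated compound's fragility does.

Inject solvent, then replicates of the standard alone at 5, 10 and 20 ng/mL, extracting all analyte transitions. Background that grows with concentration comes from the spike. Subtract the mean analyte-to-standard ratio of the 20 ng/mL blanks from samples and calibrants. Fit rates only to amounts above 10s/slope, using that blank ratio's standard deviation and your calibration slope.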